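When is a spent reagent really spent? Pharmacologists might use a decayed nitric oxide donor as a blank for the fresh compound. Yet stock aged in light and air can almost silence receptor responses in brain sections, probably through breakdown products, masking any inhibition by fresh donor. Removing the known source of activity doesn't guarantee an inactive control.

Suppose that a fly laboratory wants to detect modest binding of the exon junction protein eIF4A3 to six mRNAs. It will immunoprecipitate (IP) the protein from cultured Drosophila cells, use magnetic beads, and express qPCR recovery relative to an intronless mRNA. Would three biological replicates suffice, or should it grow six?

Like the aged stock, the reference is trusted for what it lacks, here the splicing that deposits the protein. But in human cells, eIF4A3 and its partner Casc3 bind intronless RNAs weakly too. If flies are similar, every enrichment could shrink, and extra replicates would only make the underestimate more precise.

That remains a suspicion, and even human results vary between laboratories. Before fixing the number, run a pilot with input, specific IP and matched IgG IP. Define each amplicon's background by its own IgG recovery. Keep the intronless RNA as a negative only if it stays near that level and is unaffected by eIF4A3 depletion. Then choose the replicate number from the scatter in log specific-to-IgG ratios.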